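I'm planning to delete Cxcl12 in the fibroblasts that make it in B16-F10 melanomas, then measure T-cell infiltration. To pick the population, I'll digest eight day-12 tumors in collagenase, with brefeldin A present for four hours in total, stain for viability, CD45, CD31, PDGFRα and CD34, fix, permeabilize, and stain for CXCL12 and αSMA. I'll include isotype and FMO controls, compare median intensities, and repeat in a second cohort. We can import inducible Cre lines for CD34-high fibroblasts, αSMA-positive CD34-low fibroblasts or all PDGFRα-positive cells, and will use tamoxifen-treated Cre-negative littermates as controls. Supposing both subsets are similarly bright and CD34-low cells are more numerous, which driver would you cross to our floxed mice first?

Similar brightness would show that both subsets hold CXCL12, but not that both make it. CXCL12 binds heparan sulfate on cell surfaces and is internalized through CXCR4 and ACKR3, so a fibroblast coated with its neighbors' chemokine could stain as brightly as a producer. Staining after permeabilization adds those pools together. Brefeldin A retains newly made protein without removing what was acquired in the tumor, and isotype and FMO controls cannot help because the antibody would be recognizing real CXCL12. A second cohort would reproduce the ambiguity.

That makes it risky to choose the αSMA driver on cell numbers. CD34-high fibroblasts tend toward a secretory, chemokine-rich state and αSMA-positive cells toward a contractile one, so the smaller population could plausibly supply most of the protein. Deleting in the wrong subset would leave infiltration unchanged, and after months of breeding you might conclude that fibroblast CXCL12 doesn't matter. The PDGFRα driver looks like a safe alternative, but it wouldn't identify the source, and it also reaches marrow stroma, where losing Cxcl12 could alter leukocyte trafficking.

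I'm less concerned about endothelial or leukocyte contamination, which your CD31 and CD45 gates handle, or about tamoxifen effects, which your littermates share. The unresolved issue is synthesis, and transcript would distinguish it from uptake.

Before importing anything, sort both subsets from a portion of your second cohort, digested briefly without brefeldin A or fixation, and run Cxcl12 RT-qPCR, with Acta2 confirming the identity of the CD34-low cells. My provisional choice is the CD34-high driver, held with only moderate confidence, and I would cross it first if that subset dominates once transcript per cell is weighted by abundance. Take αSMA only if the CD34-low cells dominate by that measure, and PDGFRα if both contribute substantially.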